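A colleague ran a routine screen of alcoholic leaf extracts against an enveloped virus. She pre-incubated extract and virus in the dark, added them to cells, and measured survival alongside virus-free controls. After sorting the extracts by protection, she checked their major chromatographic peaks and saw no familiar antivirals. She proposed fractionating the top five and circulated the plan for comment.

The controls are useful, but the ranking may reward pheophorbide A. This chlorophyll breakdown product is widespread, and amounts far too small to give a major peak can explain an extract's entire effect. Dark incubation does not exclude it.

She should quantify it in each extract by HPLC at 650 nm against a standard, then titrate the pure compound in three independent runs of her own assay. Reports from different laboratories are inconsistent, and this will show whether it matters in her system.

After fitting P(c) = c^h / (EC50^h + c^h), where h is the slope, she can predict fractional protection at c = extract dose × pigment mass fraction. Priority belongs to extracts that give over 80% protection at non-toxic doses and significantly exceed that prediction, allowing for error in both values. Predictions near 100% call for dilution, because they leave no room to see anything else.

Pigment-containing extracts can still qualify. She should repeat the comparison after each separation and treat any surplus as unexplained activity, which need not be a new compound.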